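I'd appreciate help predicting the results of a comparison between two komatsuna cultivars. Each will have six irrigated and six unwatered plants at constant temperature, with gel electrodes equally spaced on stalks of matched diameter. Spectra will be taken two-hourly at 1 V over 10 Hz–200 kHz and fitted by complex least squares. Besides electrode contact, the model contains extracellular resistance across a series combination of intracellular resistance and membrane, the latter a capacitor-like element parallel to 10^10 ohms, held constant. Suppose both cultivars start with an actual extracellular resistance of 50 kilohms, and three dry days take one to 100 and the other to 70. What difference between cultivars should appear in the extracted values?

At low frequencies, cell membranes largely block current, so it travels through the extracellular space. As frequency rises, current crosses the membranes capacitively and the intracellular path joins in. The fit therefore gets extracellular resistance mainly from the low-frequency end of the tissue arc, with electrode contact handled by its own term.

Could fixing the membrane resistance bias that estimate? In the low-frequency limit, the tissue behaves as the extracellular resistance in parallel with roughly 10^10 ohms. Against 100 kilohms, that branch carries only one part in 100,000 of the current. Even if the true membrane resistance were a hundred times lower, the extracted value would be off by only about 0.1%, or 0.1 kilohm. It would have to fall to a few megohms to shift the result by a few kilohms. That would imply far leakier membranes, whereas the rising resistance you describe fits water loss from tissue whose cells remain intact. The fixed value simply tells the model that leakage is negligible, and its exact size hardly matters.

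The extracted values should therefore follow the actual ones, rising from 50 to about 100 kilohms in one cultivar and to about 70 in the other. Expect a difference of about 30 kilohms on day three, corresponding to increases of 100% and 40%, with ordinary plant-to-plant scatter and the irrigated controls staying near 50.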